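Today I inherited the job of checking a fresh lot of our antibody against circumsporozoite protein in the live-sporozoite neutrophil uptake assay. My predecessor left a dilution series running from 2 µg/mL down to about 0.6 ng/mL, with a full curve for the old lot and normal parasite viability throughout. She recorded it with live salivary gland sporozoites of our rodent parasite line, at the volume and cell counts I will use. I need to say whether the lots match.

Can I trust her range? I would hesitate if it came from coated beads, because they can greatly understate potency, and I would then start near their detection floor and dilute downward. But her curve was measured on live sporozoites under my conditions, so it already tells me where this antibody works on this target. I will keep her series, run both lots side by side with the same neutrophils and parasite preparation, include wells without antibody, and compare midpoints and plateaus as usual.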